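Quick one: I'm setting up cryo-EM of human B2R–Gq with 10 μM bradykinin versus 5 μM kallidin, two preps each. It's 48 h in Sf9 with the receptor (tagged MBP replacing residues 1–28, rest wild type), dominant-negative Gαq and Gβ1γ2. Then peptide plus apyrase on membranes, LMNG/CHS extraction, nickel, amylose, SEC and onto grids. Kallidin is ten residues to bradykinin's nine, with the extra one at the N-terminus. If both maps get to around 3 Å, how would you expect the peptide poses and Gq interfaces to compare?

Kallidin is Lys-bradykinin, and kinins bind B2R with the C-terminus deep in the helical bundle and the N-terminus towards the extracellular loops. The residues that drive activation are therefore identical, and the extra lysine sits where there is room for it.

The step I would look at hardest is the membrane incubation, since Sf9 membranes can carry aminopeptidases, and removing that lysine turns kallidin into bradykinin. You could then solve the same complex twice. However, the peptides have similar nanomolar affinities, so much of your 5 μM pool would have to be converted before bradykinin dominated occupancy, and bound peptide is partly protected. With washed membranes and fresh peptide in cold purification buffers, I would expect mostly intact kallidin, although the rate in your prep is unknown. Bestatin or amastatin is cheap insurance, as many inhibitor cocktails cover aminopeptidases poorly.

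The MBP fusion also removes native N-terminal residues near the pocket entrance, so you could miss a transient contact with the lysine. The main binding determinants lie in the helices and extracellular loops, making a changed core pose unlikely. Similarly, dominant-negative Gαq and apyrase favour one nucleotide-free state and could hide subtle dynamic differences, but two full agonists with the same buried sequence give little reason to expect a large difference in the first place.

I would expect essentially superimposable poses for the nine shared residues, with Phe-Arg at the bottom of the pocket, and Gq interfaces indistinguishable at 3 Å, including the same TM6 opening and α5 insertion. As a rough estimate, receptor Cα RMSD should be under 1 Å. Kallidin's lysine should project into the extracellular vestibule, perhaps contacting acidic loop residues with small local adjustments. Its density may be weak, so if you cannot see it, check the purified complex by LC-MS before attributing that to disorder.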